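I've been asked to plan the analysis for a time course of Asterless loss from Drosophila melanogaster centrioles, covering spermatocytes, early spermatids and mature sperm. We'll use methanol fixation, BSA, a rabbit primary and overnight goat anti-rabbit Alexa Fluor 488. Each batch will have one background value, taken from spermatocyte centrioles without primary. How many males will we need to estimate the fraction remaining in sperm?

Before calculating anything, I should look at that single subtraction. It assumes that the detection reagent sticks equally to all the things being compared. If one of them attracts the reagent by itself, the excess gets recorded as target, and a larger sample only narrows the interval around a wrong value.

In this series, the exception is the last point. Most tested goat and donkey IgG secondaries label the centriolar region of mature sperm with no primary, although spermatocyte and early spermatid centrioles are blank where checked. The reason isn't known. We would subtract too little, overestimate what remains, and perhaps describe a stable pool of Asterless that doesn't exist. Even the pilot variance could be mostly that of the artifact.

So the number of males has to come from a different stain. I'll use an anti-rabbit alpaca VHH at every stage, or a chicken IgY secondary. Only a few have been examined, but they don't produce this spot. Each stage will get its own secondary-only control under identical incubation and imaging, and I'll choose a dilution that leaves the mature nuclear base blank. Our primary is still mammalian IgG, so I also need matched nonimmune rabbit IgG on mature sperm.

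With those controls clean, I'll estimate variation between males from three independent pilot stainings and size the experiment on that. Any residue in sperm will need confirming with fluorescently tagged Asterless.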